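Can a step meant to remove a small group rebuild the skeleton underneath? Chemists heat certain biaryls with thiolate to strip methyl groups from two sulfurs. The molecule can instead expel one sulfur and close a ring, possibly because that ring is aromatic, while its NMR pattern still looks right. Forcing conditions open routes that the interpreter hasn't allowed for.

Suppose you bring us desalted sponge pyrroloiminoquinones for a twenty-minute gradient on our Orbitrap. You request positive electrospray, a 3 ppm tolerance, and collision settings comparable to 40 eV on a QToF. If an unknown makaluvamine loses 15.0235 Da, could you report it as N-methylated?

The collision cell is your hot flask, and the lost mass your reassuring spectrum. On a QToF near 40 eV, even methyl-free members of this family can shed •CH₃ and CH₄, apparently by reorganising their core. We suspect the same on the Orbitrap, which would exaggerate methylation. Accurate mass exposes a missing sulfur, but cannot help with this loss, whose formula is identical by either route.

The loss alone therefore doesn't establish an N-methyl group. Please submit methyl-free makaluvamine I and N-methyl makaluvamine A alongside your samples. Methyl loss from the former would confirm the problem here. Report "putative N-methyl" only if the precursor formula and class-specific fragments both gain CH₂ (14.0157 Da), or an N-methyl reference spectrum matches.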